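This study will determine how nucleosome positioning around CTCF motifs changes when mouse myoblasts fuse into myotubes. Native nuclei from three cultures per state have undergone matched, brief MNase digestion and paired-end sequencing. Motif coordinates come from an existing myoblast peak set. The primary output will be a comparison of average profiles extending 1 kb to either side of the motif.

Flanking nucleosomes will be measured with 162–188 bp fragments, deliberately excluding the 138–161 bp core class. Fragments of 122–137 bp will be reported separately, because occupied sites can produce them and conventional filtering could misclassify bound CTCF as nucleosome.

Since published observations are mixed, we will check both windows by plotting length against motif distance in the more strongly bound state, then apply them identically throughout.

Central fragments may include fragile nucleosomes. Claims about their identity or CTCF departure will await H3 ChIP after light and heavier digestion and CTCF ChIP in both states.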